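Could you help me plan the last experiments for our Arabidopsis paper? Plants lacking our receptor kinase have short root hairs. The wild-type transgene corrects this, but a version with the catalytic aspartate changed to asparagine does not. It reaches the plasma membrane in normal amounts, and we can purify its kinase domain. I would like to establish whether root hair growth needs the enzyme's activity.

Build at least one more inactive allele, because yours may have lost more than activity. PKCα illustrates the risk: primed D463N binds ATP over 1,000-fold more weakly and misbehaves in cells, while inactive D463H matches or exaggerates wild type.

Confirm that your candidates are inactive and titrate ATP to obtain their affinities. Results from other groups are mixed and histidine may not suit your receptor, so check which allele keeps normal regulation in roots. Then compare root hairs in expression-matched lines, including wild-type and vector controls. Any rescue shows growth can proceed without catalysis. Uniform failure, including a normally regulated allele, supports a requirement.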